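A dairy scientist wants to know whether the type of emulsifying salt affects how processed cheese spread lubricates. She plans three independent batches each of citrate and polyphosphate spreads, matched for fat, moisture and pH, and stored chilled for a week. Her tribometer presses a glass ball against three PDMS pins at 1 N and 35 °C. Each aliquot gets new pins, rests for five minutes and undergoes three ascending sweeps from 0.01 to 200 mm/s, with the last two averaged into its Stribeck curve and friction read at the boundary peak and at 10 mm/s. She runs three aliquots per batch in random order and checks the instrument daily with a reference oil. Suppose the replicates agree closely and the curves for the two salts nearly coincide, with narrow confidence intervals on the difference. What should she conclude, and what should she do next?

Close agreement would show that the measurement is repeatable, but its meaning depends on what is between the ball and pins when the reported data are collected. Independent batches, random order, new pins and the daily oil check make batch accidents, carryover and drift unconvincing explanations for the match. Narrow intervals also argue against a simple lack of power.

The spread, though, may not remain a spread. At 35 °C its milk fat is almost entirely molten, and the first sweep shears it at up to 200 mm/s in a very narrow contact. Droplets can coalesce and wet the hydrophobic PDMS, while the hydrated casein matrix is pushed aside or thrown clear. The second and third sweeps, which are the only ones averaged, could then be running mainly on released fat. Boundary friction and the reading at 10 mm/s would be especially sensitive to such a film. Because both spreads contain the same fat, they would give nearly identical, highly reproducible curves, even if the salts had produced different protein networks and different resistance to oiling off.

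This is plausible rather than certain, since a well-emulsified spread may keep supplying protein to the contact, and the salts may really make little difference. The reference oil cannot distinguish these readings because it tests only the instrument. The discarded first sweeps are closer to intact product, although they also include running-in of the pins.

She should conclude for now only that the spreads give similar friction after repeated shearing under these conditions. Next she should run their milk fat alone through the identical protocol and compare the first sweeps already recorded. If the later cheese curves collapse onto the fat curve, the match probably reflects a fat film, and any salt effect must be sought in the first sweeps. If they remain distinct from fat and the first sweeps also agree, she can reasonably report no meaningful salt effect in this test.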